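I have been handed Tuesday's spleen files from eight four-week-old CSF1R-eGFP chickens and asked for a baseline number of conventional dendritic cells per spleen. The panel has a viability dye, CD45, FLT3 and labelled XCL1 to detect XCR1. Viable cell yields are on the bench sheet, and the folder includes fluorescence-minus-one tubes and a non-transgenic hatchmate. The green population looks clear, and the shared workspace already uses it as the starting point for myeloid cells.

I should find these cells by FLT3 and XCR1, without requiring any green signal. The workspace assumes that every CSF1R-bearing cell lights up, but about one splenic cDC in five is eGFP-negative or low while carrying just as much surface CSF1R. My baseline would be short by that share.

I will build a fresh hierarchy of generous leukocyte scatter, singlets, dye-negative cells and CD45-positive cells. The viability step matters because XCL1 sticks to dead cells. Then I will draw the FLT3-high XCR1-positive gate, taking the XCR1 cutoff from the minus-XCL1 tube and keeping only the distinct FLT3-bright cluster. Weaker FLT3 staining would bring in macrophage-like cells.

For each spleen, my total is (cDC events ÷ live singlet events) × viable yield.

Only then will I display eGFP, with the hatchmate defining negative. I expect a dim or dark minority, and its absence would send me looking for a leftover gate or acquisition threshold. I won't simply scale up the workspace's counts, since the one-in-five figure comes from few birds and mine may differ.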